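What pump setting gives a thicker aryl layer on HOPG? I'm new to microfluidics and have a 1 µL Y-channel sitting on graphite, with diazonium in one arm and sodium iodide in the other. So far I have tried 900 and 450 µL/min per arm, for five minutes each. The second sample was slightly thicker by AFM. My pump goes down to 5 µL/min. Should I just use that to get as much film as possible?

Bracket the best flow by stepping down until the film starts getting thinner. Try 300, 150, 75 and 30 µL/min per arm, keeping your five-minute duration and measuring at the same spot each time. I centered these near 150 because 1 µL divided by 300 µL/min total is 0.2 seconds, a reasonable starting residence time. Slow-flow evidence is sparse, so let your own samples decide.

Your two points probably sit on the fast side of a hump. At 5 µL/min, liquid would stay for six seconds. The chemistry that creates aryl radicals creates iodine too, and iodine traps them at nearly every encounter. That is the likely reason very slow pumping can yield a mere monolayer. Following your present trend could overpredict thickness by a factor of two or three.

Once you have found the top, leave the pump there and use the clock. The first layer arrives within about a minute, whereas a few nanometers can take hours. If you have no graphite to spare for screening, stay at 450, your best measured setting, and run longer.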